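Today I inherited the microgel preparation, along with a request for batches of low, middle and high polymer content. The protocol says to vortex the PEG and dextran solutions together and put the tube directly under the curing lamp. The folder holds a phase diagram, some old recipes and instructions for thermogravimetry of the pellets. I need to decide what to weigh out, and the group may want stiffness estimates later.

My first instinct is to read droplet concentrations from the tie-line ends. But that assumes equilibrium, and I will be curing a mixture that has just been shaken hard. If shaking partly evens out the phases, as it appears to, the pellets will reflect total PEG. Ranking by endpoints could even reverse my batches.

So I will weigh out 2.4, 3.6 and 5.0 wt% PEG overall. I need that spread because doubling PEG gives less than double the content. The diagram just helps me stay safely in two phases, mostly dextran-rich. I will mix and cure tubes singly, since one left waiting a long time could come out richer in polymer.

I will pack the washed, swollen pellets alike, divide the mass lost over 350–425 °C by wet mass, and fit a slope and intercept against total PEG. The mechanism is unproven, so I will repeat my middle concentration on a second tie-line to see whether it agrees.

For stiffness I will also need the dextran-rich to PEG-rich volume ratio, as larger ratios tend to give softer particles.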